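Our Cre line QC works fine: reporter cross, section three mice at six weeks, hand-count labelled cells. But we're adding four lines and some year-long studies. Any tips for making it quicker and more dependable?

I'd automate the counting and add later ages, since a six-week check can miss off-target labelling that accumulates over a year.

1. Use one reporter for all lines. Ai14 is bright and sensitive, though it can recombine more readily than your floxed allele, so confirm actual deletion in each cross at the age of use.
2. Set aside ageing mice now. Take three or four per line at six weeks, six months and the study endpoint, covering both sexes. Carrying the reporter in the experimental animals saves separate cohorts.
3. Standardise fixation and imaging, then count scanned slides in QuPath using DAPI detection and a reporter threshold. Validate it against your existing hand counts. Flow cytometry is quicker for easily dissociated tissues, but loses location.
4. Co-stain for the target cell type, so you get both efficiency and specificity. Put a few non-target organs in the same block, and set pass limits beforehand. In aged knockouts, also stain neighbouring lineages that need the gene. Defa4-Cre;Atoh1 fl/fl mice, for example, can progress from Paneth-only loss to broad small intestinal secretory cell loss while the colon is spared, though other crosses may stay specific.
5. Genotype routinely for the recombined allele to catch germline deletion, and record which parent carried Cre. For any CreER lines, age some uninduced controls to measure leak.

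Start the reporter cohorts a few months ahead of the long studies if you can, so that any drift shows up while you can still change plans.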